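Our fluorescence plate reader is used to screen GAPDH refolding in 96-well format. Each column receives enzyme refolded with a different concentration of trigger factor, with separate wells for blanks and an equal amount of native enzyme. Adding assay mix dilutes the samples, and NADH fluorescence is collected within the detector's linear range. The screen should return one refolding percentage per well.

Upward-curving signals arise when nearly native subunits leave the chaperone and gradually assemble despite repeated recapture.

1. Read the plate well beyond the slowest well's lag, initially allowing 30–60 minutes. Assembly can take ten minutes or longer, so extend the run if slopes are still rising.
2. Select the steepest sustained linear window separately for every well. A shared early window misses more refolded enzyme as chaperone increases.
3. Compute 100 × (sample slope − blank slope)/(native slope − blank slope) from those windows, so that the yield includes subunits that assembled late.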